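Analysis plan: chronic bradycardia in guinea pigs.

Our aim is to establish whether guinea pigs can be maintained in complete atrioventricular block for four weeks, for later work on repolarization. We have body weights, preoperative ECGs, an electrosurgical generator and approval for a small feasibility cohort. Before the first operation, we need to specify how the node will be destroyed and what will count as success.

The conventional plan would burn the node through an inserted needle and score immediate block. That score can flatter a lethal procedure, because hot needles cling to myocardium and rip it as they leave.

We will therefore ablate from the surface. Through a right thoracotomy, a smooth, blunt 0.8 mm electrode will be laid between the aortic root and its adjacent fat pad, clear of the vessel wall. Tips around 2 mm are excluded because, in rats, they usually cause fatal aortic hemorrhage. The starting dose will be 25 W for 3 seconds in coagulation mode, repeated once if conduction persists after a minute. Animals will be watched closely for two hours.

The primary endpoint is the fraction of all operated animals alive with block on five-minute ECGs at 7, 14 and 28 days. Deaths count as failures. Nodal fibrosis will be assessed by trichrome staining against unpowered shams. Short recordings may miss intermittent conduction.

The supporting evidence comes from rats and is inconsistent across labs. The surgeon must verify landmarks and clearance in guinea pig cadavers, then pilot the tip and dose.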